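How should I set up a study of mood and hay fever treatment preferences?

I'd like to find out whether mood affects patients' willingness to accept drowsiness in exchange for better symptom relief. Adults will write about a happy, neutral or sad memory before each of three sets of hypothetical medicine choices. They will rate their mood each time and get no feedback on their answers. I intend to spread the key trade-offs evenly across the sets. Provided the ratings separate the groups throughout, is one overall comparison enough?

Estimate the effect set by set, because good ratings don't establish that mood is still affecting the choices.

In mostly young adults making repeated compound-generalization choices without feedback, a film clip before each block keeps shifting reported mood while its effect on choices declines. Pooling three blocks costs about a third to a half of the initial effect. Whether memory writing and medicine choices behave that way is untested, so you need to measure persistence in your own task.

Start with the coding. Score each response as 1 if the patient accepts drowsiness and 0 otherwise. Give happy, neutral and sad the values 1, 0 and −1. Number your sets 0, 1 and 2, and balance the trade-offs across them so that later sets aren't simply easier.

Next, fit a mixed-effects logistic regression:

accept ~ group * set + (1 + set | patient)

Because the first set is zero, the group coefficient is the effect after the first memory. The interaction is its change per set, and an opposite sign indicates shrinkage. This describes any fading but does nothing to prevent it.

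Then use pilot or existing data to plot the group differences in acceptance for each set, with confidence intervals. If the differences are stable and the intervals are narrow enough to exclude a decline you would care about, keep your even schedule. A nonsignificant interaction with a wide interval doesn't meet that standard.

If the differences fall, the first thing to try is concentrating the key trade-offs after the first writing exercise. That schedule is untried, so pilot it against the even one. It would gain little if repetition settles patients into a fixed rule, and if it doesn't help, try fresh medicine descriptions in each set.

For your protocol, replace the overall comparison with the first-set effect as the primary result, and specify the group-by-set interaction in choices as your measure of persistence.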